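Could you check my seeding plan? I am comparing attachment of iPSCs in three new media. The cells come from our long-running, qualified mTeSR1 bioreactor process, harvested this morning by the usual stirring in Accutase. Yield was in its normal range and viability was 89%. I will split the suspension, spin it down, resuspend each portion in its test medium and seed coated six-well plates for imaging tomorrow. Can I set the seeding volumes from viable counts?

The usual approach is to seed by viable count, and its blind spot is that it says nothing about cells destroyed before counting. That becomes serious when aggregates grown in a new medium are dissociated by stirring, because much of the culture can disappear while viability stays respectable. In that case you would check recovery against a gently digested pre-harvest sample.

Your cells grew in mTeSR1 and went through its qualified harvest. They meet the new media only after stirring has ended, so those media cannot have affected the dissociation. Go ahead with your plan.

Mix the suspension well before splitting it, and include an mTeSR1 portion as the control. Count each portion after resuspension, since spinning can lose some cells. The volume per well is the desired cell number divided by viable cells per mL. Seed replicate wells with the same coating, final volume and ROCK inhibitor treatment, then image them all after the same interval. Your conclusions will apply to attachment in static plates.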